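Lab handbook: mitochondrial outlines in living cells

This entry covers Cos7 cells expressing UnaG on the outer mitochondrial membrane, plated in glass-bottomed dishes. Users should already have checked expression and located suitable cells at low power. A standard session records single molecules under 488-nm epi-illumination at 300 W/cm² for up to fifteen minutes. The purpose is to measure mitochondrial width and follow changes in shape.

1. Prepare phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES, pH 8, because the next step generates acid.
2. Immediately before use, add 560 µg/mL glucose oxidase and 400 µg/mL catalase to deplete oxygen. Blinking persists, with more photons per flash. Aerated medium gives roughly fivefold faster off-switching and leaves cells vulnerable to light-induced arrest.
3. Include 0.3–1 µM bilirubin, which replaces oxidized chromophore. With both additions, expect cells to survive at least three hours.
4. Restore growth medium afterwards and check intracellular motion, since arrested cells can appear intact and survival does not guarantee normal function.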